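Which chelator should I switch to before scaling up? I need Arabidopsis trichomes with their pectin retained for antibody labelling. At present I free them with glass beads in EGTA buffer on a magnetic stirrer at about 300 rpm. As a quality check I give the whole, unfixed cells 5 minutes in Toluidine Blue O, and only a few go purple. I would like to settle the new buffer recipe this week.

The usual move is to blame the chelator, but your quick check cannot distinguish lost pectin from slow dye entry. Gently stirred trichomes are mostly pale at 5 minutes yet pink-purple after an hour. Vortexed ones colour quickly, probably through injury.

Keep your buffer for now. Mix equal volumes of rinsed suspension and 0.02% aqueous dye, cap the tube, and wait 60 minutes in darkness at room temperature. Count all cells, including pale ones. The hour is only a starting point, so if many remain faint, try 120 minutes and Ruthenium Red before reformulating.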